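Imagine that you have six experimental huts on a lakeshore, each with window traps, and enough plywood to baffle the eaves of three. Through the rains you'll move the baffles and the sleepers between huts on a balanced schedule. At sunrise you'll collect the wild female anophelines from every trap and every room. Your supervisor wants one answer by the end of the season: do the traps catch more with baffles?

Compare the numbers in the traps first, and keep the room numbers beside them. It's tempting to rank the huts by percent trapped, but try the arithmetic. Ten in the trap and ten in the room would be 50 percent. Ten and four would be about 70 percent, and you haven't caught one extra mosquito.

Baffles can produce a jump of that size with no detectable gain in catch. We know this for double 3D-Screen traps at one site in Tanzania. Different labs get different results, so look for it on your own lakeshore.

Write down trap, room and total per hut-night, species by species, because species can move in opposite directions. Then estimate baffled over open for each count, with confidence intervals, correcting for hut, sleeper and date.

Now read the trap interval. If it's below one, you caught fewer. If it crosses one, you've shown no gain, though the question stays open while it includes a worthwhile one. Tell your supervisor yes only when the entire interval is above one.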